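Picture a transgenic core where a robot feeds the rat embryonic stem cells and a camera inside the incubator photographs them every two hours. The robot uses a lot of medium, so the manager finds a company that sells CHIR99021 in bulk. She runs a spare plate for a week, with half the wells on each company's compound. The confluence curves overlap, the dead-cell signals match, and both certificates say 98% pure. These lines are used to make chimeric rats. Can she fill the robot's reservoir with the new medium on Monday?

She cannot know yet, because none of those photographs shows a chromosome. Rat ES cells moved to another supplier's CHIR99021 can become aneuploid at twice the usual frequency, or more, in about a week, with no obvious change in growth or death. Matching certificates don't help much, since a purity figure doesn't tell you what the remainder is. Related impurities might strengthen GSK3 inhibition and disturb chromosome segregation, although that is unproven. The evidence is narrow, and her product may be fine. But that reservoir feeds every line she has, so here is how she finds out.

First, she leaves the robot on the old medium and sets aside enough old compound for a control, ordering more if necessary.

Next comes the heart of it. She thaws one vial with a known karyotype and splits it into two cultures whose only difference is who made the inhibitor. If she can, she repeats this with another line. She carries them through at least three passages, roughly two days apiece.

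Then she has coded, G-banded spreads scored, noting which chromosomes are missing or extra. Twenty metaphases per culture will catch only a disaster. She needs about 55 for an 80% chance of detecting a 25-point fall in euploidy.

Now write this down. Call each euploid fraction p and each metaphase count n. The fall is p_old − p_new, and its 95% margin is 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

She fills the reservoir only if the new culture meets her injection threshold and the fall plus its margin is smaller than the loss she would find unacceptable. If the answer is unclear, she scores more spreads. If the compound fails, she keeps her old supplier and uses cells that never met the new one. Whatever happens, she logs supplier and lot beside each karyotype, and she karyotypes again before anything goes into a blastocyst.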